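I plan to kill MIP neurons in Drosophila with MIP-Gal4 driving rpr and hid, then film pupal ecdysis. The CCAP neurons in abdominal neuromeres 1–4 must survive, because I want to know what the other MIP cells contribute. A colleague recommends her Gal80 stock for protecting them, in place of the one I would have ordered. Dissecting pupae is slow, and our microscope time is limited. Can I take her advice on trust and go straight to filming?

No, stain first. If her stock is Burs-Gal80 or Pburs-Gal80, it is the right starting point. In wandering third-instar larvae, either one suppresses MIP-Gal4-driven EGFP in those neurons, whereas CCAP-Gal80 leaves some behind. Both bursicon lines also restore normal pupal ecdysis timing when CCAP-Gal4 drives Kir2.1. Their edge over CCAP-Gal80 is unproven in pupae, however, and protection from Kir2.1 doesn't guarantee protection from cell-killing genes.

Here is the plan.

1. Combine a bursicon Gal80 line with your MIP-Gal4 and UAS-mCD8-EGFP, and raise controls without Gal80.
2. Dissect at pupal ecdysis. Start with anti-EGFP and anti-MIP, a pairing that works in larvae.
3. Require the cells to be MIP-positive and EGFP-negative in all four neuromeres, and labeled in the controls. Your targets should keep their EGFP.
4. Confirm that the spared cells are still present once rpr and hid are added.

The films can't replace this work, since an animal can ecdyse without suppression being complete. Build the stock with Burs-Gal80 or Pburs-Gal80, and start filming when it passes.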